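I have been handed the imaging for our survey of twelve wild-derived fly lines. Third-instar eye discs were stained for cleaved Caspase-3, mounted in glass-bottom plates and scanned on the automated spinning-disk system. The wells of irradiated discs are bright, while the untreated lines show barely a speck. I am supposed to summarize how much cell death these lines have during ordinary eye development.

Writing "almost none" could mistake the antibody's limit for biology. Caspase-3 staining can catch induced death yet miss normal death, so my irradiated wells only prove that staining worked. I'll stain untreated siblings for cleaved Dcp-1 at 1:200, find the furrow with phalloidin, and measure the positive fraction of pixels anterior to it at one fixed threshold. Dcp-1 may expose a band of dying progenitors there, but labs disagree for unknown reasons, so I need to look in our own lines. If that is blank too, I'll write "little detected with either marker," leaving open whether cells die.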